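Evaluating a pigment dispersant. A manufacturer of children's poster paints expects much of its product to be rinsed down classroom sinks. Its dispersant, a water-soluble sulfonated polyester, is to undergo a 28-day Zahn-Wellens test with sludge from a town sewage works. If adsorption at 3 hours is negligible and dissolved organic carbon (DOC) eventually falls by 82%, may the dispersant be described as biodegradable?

The sample is a soluble sulfonated polyester, and the only evidence is carbon leaving solution. In activated sludge, such a polymer can pass the adsorption check and exceed 70% removal while oxygen uptake shows only about a third biodegraded. A 3-hour sample cannot detect later events.

Measure DOC and oxygen uptake in the same sealed pressure-sensor bottles, with NaOH traps and ample headspace oxygen. Divide blank-corrected uptake by the dispersant's theoretical oxygen demand. Report the 82% as removal, and describe the dispersant as biodegradable only when oxygen uptake reaches 60%.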